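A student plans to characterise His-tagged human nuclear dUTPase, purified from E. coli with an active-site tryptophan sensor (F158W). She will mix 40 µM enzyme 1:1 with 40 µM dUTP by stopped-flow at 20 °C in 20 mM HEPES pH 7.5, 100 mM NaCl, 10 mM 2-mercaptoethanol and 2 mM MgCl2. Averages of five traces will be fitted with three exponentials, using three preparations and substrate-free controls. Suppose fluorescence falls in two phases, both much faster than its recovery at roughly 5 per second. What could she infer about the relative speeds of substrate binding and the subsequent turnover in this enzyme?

I'd first ask what the signal is being compared with. The substrate-free traces contain the same enzyme and buffer, so they should reveal bleaching and mixing artefacts. More usefully, the fall and recovery come from the same protein in the same shot. After mixing there is 20 µM each of enzyme and dUTP, so, counting enzyme as active sites, this is roughly a single turnover: quenching reports formation of the substrate complex, and recovery reports its conversion and loss.

Could the mercaptoethanol distort this by separating subunits? That would require the active assembly to depend on disulfides. Human dUTPase is a noncovalent trimer that works in the reducing interior of the cell, so 10 mM thiol should mainly protect its cysteines. Even a modest inactive fraction would chiefly change amplitudes and leave some substrate for a second round, without reversing a large separation in rates.

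I also wonder whether two falling phases must mean two steps. With equal concentrations, binding is not pseudo-first-order, so a single association can fit as more than one exponential. Binding followed by active-site closure is plausible, but establishing that needs a concentration series. Either way, both phases finish well ahead of recovery.

She can therefore infer that, at these concentrations, substrate binding and any accompanying rearrangement are much faster than the subsequent turnover. A later step, at roughly 5 per second (a half-time of about 0.14 seconds), limits the cycle in this construct. Fluorescence alone does not say whether that step is hydrolysis or product release, which quenched-flow could resolve.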